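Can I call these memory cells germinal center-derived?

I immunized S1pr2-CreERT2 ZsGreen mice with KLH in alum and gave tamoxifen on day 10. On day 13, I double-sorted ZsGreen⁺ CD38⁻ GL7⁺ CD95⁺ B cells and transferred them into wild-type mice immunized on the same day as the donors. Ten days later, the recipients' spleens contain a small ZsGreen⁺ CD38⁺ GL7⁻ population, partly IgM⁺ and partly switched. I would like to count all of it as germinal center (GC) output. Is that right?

Best answer: Memory cells labeled by S1pr2-CreERT2 normally have two histories, with some having divided extensively in GCs and others having formed directly from activated cells after few divisions. In an intact immunized mouse, the second group can make up about half, even with late tamoxifen. Separating them then takes a division reporter, such as doxycycline-controlled H2B-mCherry, whose dilution marks predominantly GC-derived cells. Labs report mixed results on this, so anyone sorting from intact mice should check the mixture with such a reporter.

You, however, transferred purified CD38⁻ GL7⁺ CD95⁺ cells into hosts that cannot make ZsGreen. Every green cell therefore descends from a cell you sorted as a GC cell, and your reading is right.

Go ahead and gate live, dump-negative singlets, then B220⁺, CD38⁺ GL7⁻, and ZsGreen⁺ cells. Count them all and report your sort purity as usual. You need no extra cross. Keep the IgM⁺ cells and leave out any antigen bait gate, since restricting by isotype or binding would discard real GC progeny.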